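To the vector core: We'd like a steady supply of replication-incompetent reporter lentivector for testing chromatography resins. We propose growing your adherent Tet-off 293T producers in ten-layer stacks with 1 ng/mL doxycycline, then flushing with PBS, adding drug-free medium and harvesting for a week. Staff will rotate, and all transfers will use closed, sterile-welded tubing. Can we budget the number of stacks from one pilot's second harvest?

Reply: Contamination is the obvious fear with so many transfers, but your closed tubing addresses it.

Your forecast depends more on a fragile lining lasting for days after it has been flushed. Flow tugs at anything lightly stuck to a surface, and what was there beforehand may not stay. On arrays of printed gene-delivery spots, for example, a rinse meant to tidy up can mix neighbouring spots, possibly by shifting vector or newly landed cells.

In your stacks, the vulnerable material is the producers themselves. A PBS flush tends to reduce their overall output and make it fluctuate between runs, probably because each operator loosens the sheet differently. The second harvest could look excellent even if later ones fall away, so extrapolating from it could leave you short.

Please remove the flush, since cells kept at 1 ng/mL induce with medium changes alone. Ask staff to empty each stack gently and follow immediately with a slow fill of 1,000–1,500 mL of warm, doxycycline-free medium. They should discard and refeed at 24 hours and harvest daily from 48. Pilot this in replicate ten-layer stacks, tracking titer and detachment throughout. Then divide your total requirement by the whole-run yield of an unrinsed stack, allowing for the spread between pilots.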